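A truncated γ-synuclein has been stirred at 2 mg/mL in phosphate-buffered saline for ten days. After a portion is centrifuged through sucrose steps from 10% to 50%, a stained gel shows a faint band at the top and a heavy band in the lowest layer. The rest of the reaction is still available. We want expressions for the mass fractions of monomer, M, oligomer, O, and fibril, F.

Fibrils and dense oligomers can both reach 50% sucrose, but those oligomers remain soluble after 30 minutes at 100,000g in ordinary buffer. The heavy band therefore gives F plus an unknown part of O.

Perform the buffer spin first. Supernatant concentration divided by starting concentration gives s = M + O. Since M + O + F = 1, it follows that F = 1 − s.

Now send that supernatant through the gradient. The share migrating like fresh monomer is m = M/s. Hence M = sm and O = s(1 − m).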